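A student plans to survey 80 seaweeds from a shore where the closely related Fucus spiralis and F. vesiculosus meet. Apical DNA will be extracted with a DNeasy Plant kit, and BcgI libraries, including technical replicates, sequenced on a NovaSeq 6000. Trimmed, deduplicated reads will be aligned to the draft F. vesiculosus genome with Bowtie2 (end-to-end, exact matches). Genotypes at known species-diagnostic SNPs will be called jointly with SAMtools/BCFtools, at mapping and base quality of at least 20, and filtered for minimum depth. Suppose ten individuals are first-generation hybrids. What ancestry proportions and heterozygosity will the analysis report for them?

The genotype caller sees only reads that align, so the question is whether both parental alleles survive alignment. BcgI produces tags of about 32 to 36 bases, and a first-generation hybrid carries one allele from each species at every diagnostic SNP.

Mild reference bias would be tolerable, since a 60:40 read ratio at good depth still gives a heterozygous call. Here, however, the F. spiralis allele is itself a mismatch to the reference. Exact, end-to-end alignment rejects essentially every read carrying it. The surviving F. vesiculosus reads can easily pass the quality and depth filters, and technical replicates will agree.

A pure F. vesiculosus individual would give the same genotypes, only at roughly twice the relative depth. Pure F. spiralis would mostly have missing data at these sites, so joint calling cannot rescue the lost allele.

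The ten hybrids will therefore appear to have nearly 100% F. vesiculosus ancestry and nearly zero diagnostic heterozygosity, instead of the true 50:50 ancestry and nearly 100% heterozygosity. If only variant sites are output, the diagnostic SNPs may disappear altogether. The reads should be aligned allowing two or three mismatches, or against both parental alleles, with allele balance checked in a known hybrid or an equal mixture of parental reads.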